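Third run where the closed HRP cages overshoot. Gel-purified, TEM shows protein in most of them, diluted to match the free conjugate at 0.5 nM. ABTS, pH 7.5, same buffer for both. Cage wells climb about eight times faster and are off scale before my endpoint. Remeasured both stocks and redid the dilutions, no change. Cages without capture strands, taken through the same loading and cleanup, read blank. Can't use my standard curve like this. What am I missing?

Probably nothing: HRP in closed, well-loaded DNA cages can run severalfold faster than free enzyme, and your blank argues against carryover. The effect varies for unclear reasons, and other setups can lose activity, so measure your own ratio.

Dilute the cages tenfold in magnesium buffer and compare initial slopes per mole. Set your cage concentration to 0.5 nM divided by that ratio, and recheck with each new loading, substrate or buffer. A free HRP curve will give activity equivalents only.

To see how much is real, check these:

1. The cage's charged surface may mimic lower pH, which HRP with ABTS prefers. Compare both at pH 6 and 7.5, where a smaller gap at 6 would support this.

2. Free conjugate may be sticking to plastic at 0.5 nM. Dilute both with 0.1 mg/mL BSA in low-binding tubes and see whether it catches up.

3. Cages may hold several enzymes. Count the capture sites, and quantify with labelled HRP if there is more than one.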